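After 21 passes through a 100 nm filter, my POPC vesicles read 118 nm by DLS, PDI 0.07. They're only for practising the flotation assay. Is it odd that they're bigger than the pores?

No, that's normal. POPC extruded through 100 nm pores commonly reads about 110 to 130 nm, and a PDI of 0.07 means a nicely narrow distribution. Vesicles deform as they squeeze through, so they can be a little wider than the pores, and DLS weights its average toward the larger ones because they scatter more light.

They're ready for your flotation practice. Keep them at 4 °C, don't freeze them, and use them within about a week. If you make another batch, include 0.1 to 0.5 mol% rhodamine-PE so that you can see the floated band and measure your recovery.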